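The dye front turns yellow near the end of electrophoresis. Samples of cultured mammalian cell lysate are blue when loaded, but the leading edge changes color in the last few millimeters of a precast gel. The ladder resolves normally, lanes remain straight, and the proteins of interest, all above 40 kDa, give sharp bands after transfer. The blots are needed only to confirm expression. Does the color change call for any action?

No action is needed. Bromophenol blue is a pH indicator that turns yellow below about pH 4.6 and fully so near 3, so the front has most likely met a locally acidic region at the anode end of the gel. Your proteins are well behind it, and the normal ladder, straight lanes and sharp bands show that separation and transfer are fine for confirming expression.

You can stop the run just before the front reaches the bottom, or trim that strip off before transfer. If the yellowing ever begins higher up, or comes with distorted bands or unusually slow runs, make fresh running buffer of the type specified for the gel, without adjusting its pH, and check the gel's expiry date. Otherwise, keep using your current setup.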